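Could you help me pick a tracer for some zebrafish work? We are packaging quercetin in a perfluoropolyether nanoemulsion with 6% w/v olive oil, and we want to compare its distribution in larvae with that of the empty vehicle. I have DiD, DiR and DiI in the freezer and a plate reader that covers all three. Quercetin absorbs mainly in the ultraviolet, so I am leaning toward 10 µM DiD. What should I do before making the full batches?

The usual approach is to take a dye far from the drug's absorption and assume equal brightness, but that rules out only direct absorption and resonance energy transfer. Drug and dye crowd into a thin oil and cosolvent layer, where concentrations can be about tenfold above nominal. In crown ether/olive oil droplets, curcumin dims DiD despite a gap of over 200 nm, yet essentially spares its close homologue DiR. The evidence is sparse and the mechanism unsettled, so quercetin needs its own test.

1. Make a small quercetin batch and an empty batch with each dye, and repeat the preparations independently. Match the cosolvent, processing and oil exactly, since extra oil alone brightens DiD.

2. Resuspend each batch and plate triplicates neat and at 1:2, 1:4, 1:8 and 1:16 in water, with blanks. Hold the gain fixed for each dye. Read DiD at 644/665 nm, DiR at 750/780 nm and DiI at 549/565 nm.

3. Calculate R = (quercetin emulsion − blank)/(empty emulsion − blank) at each dilution. This is your deciding measurement. A straight dilution curve cannot establish compatibility, because water leaves the droplets largely intact.

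4. Pick a dye whose R matches 1 within batch variation. Otherwise, calibrate the formulations separately, or dim droplets could look like poor delivery.

5. Hold aliquots at 37 °C for 72 hours as a separate stress test. Read them on the same day as refrigerated aliquots and calculate percent loss as 100 × (1 − warmed/refrigerated). Both DiD and DiR can fade.

6. Check settling by measuring top-layer droplet size and fluorine NMR signal before and after resuspension.

Redo the pairs if you alter the recipe, and remember that agreement in a plate does not guarantee agreement inside larvae.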